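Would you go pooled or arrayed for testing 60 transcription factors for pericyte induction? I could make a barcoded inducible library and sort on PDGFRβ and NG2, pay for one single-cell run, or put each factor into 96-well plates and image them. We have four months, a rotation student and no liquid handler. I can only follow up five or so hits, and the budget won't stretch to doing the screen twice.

I'd go arrayed. Sixty factors is manageable with a multichannel pipette, and a failed plate can be redone without losing the whole screen. PDGFRβ and NG2 also appear on smooth muscle and other mesenchymal cells, so sorting on them could fill your five slots with the wrong hits. A single sequencing run tells you more about identity, but stakes everything on one day.

Spend the first six weeks getting the ORFs, ideally already in an inducible lentiviral vector, and piloting the assay. Cloning is the likeliest way to lose the rotation. Use GFP alone as the negative control and primary pericytes as the staining control. Choose a starting state and medium that give only around 5 to 10% conversion, such as briefly CHIR-primed mesoderm with low PDGF-BB, so that a single factor only has to tip the balance.

In the next month, make virus in multiwell plates and run three independent transductions, each across two 96-well plates per condition with shuffled positions, controls on both and PBS in the edge wells. Induce for about seven days, then stain for PDGFRβ, NG2 and nuclei. Score the double-positive fraction among transduced cells, using a vector reporter or selection, so you aren't simply ranking titers. Freeze lysates from duplicate plates and keep the spare virus.

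The wrong base medium or leaving cells unpassaged can hide a good endothelial factor. That may not hold for pericytes, but check before ranking. Split the first transduction four ways: your usual base or plain DMEM/F12 with the same growth factors, each undisturbed or sparsely replated on day two of induction. Check survival during the pilot, and run the other two transductions in whichever conditions reveal hits over their own GFP controls.

Run qPCR on the lysates for the top dozen, looking for RGS5, KCNJ8, ABCC9 and NOTCH3, with MYH11 and PDGFRA to flag smooth muscle and fibroblasts. Choose your five from that, leaving the last six weeks to test them singly and as ten pairs, including whether they associate with endothelial tubes.

I'd switch to pooled with the single-cell readout if you have good reason to think no factor will work alone and someone nearby already has barcode capture working. In that case, aim for two or three factors per cell and about 20,000 cells. Pooled sorting becomes the better deal when you have hundreds of candidates.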